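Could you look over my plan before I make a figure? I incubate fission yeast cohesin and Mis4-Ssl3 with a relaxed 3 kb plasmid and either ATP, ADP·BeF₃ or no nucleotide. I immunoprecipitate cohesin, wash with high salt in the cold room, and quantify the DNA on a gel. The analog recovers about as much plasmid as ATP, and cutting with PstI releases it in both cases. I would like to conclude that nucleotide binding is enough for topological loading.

Add a 60-minute incubation in high salt at 32°C, and count only the surviving DNA as loaded.

When hydrolysis is blocked, cohesin and its loader stall in a gripping intermediate. DNA is enclosed between the loader and Smc3 but has not entered the main ring. Salt breaks the electrostatic contacts, yet the enclosure stays shut in the cold. It holds circles and lets cut DNA slide out, so your PstI result fits either state. Your entire analog signal could be this intermediate. Prolonged warmth in high salt removes it, while cohesin loaded through hydrolysis largely stays bound.

Treat all three reactions identically:

1. Stop with cold buffer containing 750 mM NaCl and capture cohesin at 4°C. Leave ATP and analog out of this and all later buffers.
2. Wash cold, once at 750 mM NaCl and three times at 500 mM, for a few minutes each.
3. Divide the beads equally in 500 mM NaCl buffer. Keep one half at 32°C for 60 minutes and the other on ice.
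4. Save both supernatants. Wash again in cold high salt, rinse in about 100 mM NaCl, and elute.
5. Calculate completed loading as 2 × warm-half DNA ÷ total input, and compare it with the no-nucleotide value. Report the iced half separately as total salt-resistant entrapment.

The gap between the halves estimates the intermediate, although it includes any loaded complexes lost on warming. Check that the ATP signal mostly persists as the analog signal approaches background, that cohesin stays on the beads, and that released plasmid is intact. Then repeat the PstI digest on warmed beads to confirm that the remaining DNA is held topologically.

An hour works for fission yeast proteins but is not an established optimum. Run a time course with your preparation, and choose a point where the analog signal has leveled off and the ATP signal remains.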